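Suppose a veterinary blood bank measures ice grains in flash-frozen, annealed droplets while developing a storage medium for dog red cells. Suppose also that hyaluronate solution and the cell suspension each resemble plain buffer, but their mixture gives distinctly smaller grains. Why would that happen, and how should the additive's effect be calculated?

Grain size reflects everything in the droplet. The ratio additive/buffer therefore measures only the additive's solitary effect, whereas (additive plus cells)/(cells in buffer) measures its effect in use. These ratios can differ: for 136 kDa hyaluronate and 8% sheep red cells, where the phenomenon is known, they are roughly 1 and 0.6.

The cause is unsettled. Negatively charged cells may push the like-charged polymer toward ice; an untested alternative involves proteins from ruptured cells.

For dog cells, measure both ratios at working dose and density. If the second is reliably below 1, retain inhibition as a candidate mechanism.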